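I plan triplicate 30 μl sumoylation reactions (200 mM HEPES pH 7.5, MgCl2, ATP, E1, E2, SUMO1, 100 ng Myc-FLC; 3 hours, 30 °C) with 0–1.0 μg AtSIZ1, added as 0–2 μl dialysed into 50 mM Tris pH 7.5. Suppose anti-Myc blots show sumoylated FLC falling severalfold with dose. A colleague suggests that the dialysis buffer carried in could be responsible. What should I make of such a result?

Your colleague's suggestion can be sized by following SUMO on its way to FLC. At the top dose, 2 μl of 50 mM Tris in 30 μl gives about 3.3 mM Tris, against 200 mM HEPES at the same nominal pH. That will barely move the pH or ionic strength. SUMO then passes through thioesters on E1 and E2, which an amine could in principle attack, but Tris is a hindered, mostly protonated amine here, and sumoylation routinely works in 20–50 mM Tris. Even if the addition increased the volume, dilution would be under 7%. None of this approaches a severalfold effect.

The SUMO could also go somewhere other than FLC. AtSIZ1 sumoylates itself and binds E2, and 1 μg is a roughly two- to threefold molar excess over your FLC, depending on the tags. It could therefore divert SUMO, occupy E2 or shield FLC by binding it. Those are all effects of the protein, although they differ in biological meaning. At the blot, conjugated FLC might instead have moved into larger species or been degraded, which you can judge from the full lanes and the unmodified Myc-FLC band.

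I would read the result as dose-dependent inhibition of FLC sumoylation by your AtSIZ1 preparation in vitro, and I would not attribute it to the dialysis buffer. Making every addition up to 2 μl with that buffer is an easy way to close the question, but I expect the decline to remain. The mechanism, and whether it operates in plants, would be separate questions.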